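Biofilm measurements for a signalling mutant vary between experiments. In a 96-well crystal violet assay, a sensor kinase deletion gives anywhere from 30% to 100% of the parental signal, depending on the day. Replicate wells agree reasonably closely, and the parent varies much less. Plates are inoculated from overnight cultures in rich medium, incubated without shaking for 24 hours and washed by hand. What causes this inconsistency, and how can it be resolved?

The likeliest cause is that the mutant forms biofilm late or only under certain conditions, so small daily differences change its 24-hour value while the parent has already reached a plateau. Close replicates and a steady parent argue against general pipetting error.

1. The inoculum may vary in age or state, and signalling mutants often recover differently from stationary phase. Start from fresh colonies, fix the overnight duration, subculture to mid-log phase and inoculate at an OD600 of 0.05.
2. The signal that the kinase senses may vary with the medium, temperature or aeration. Use one batch of medium, or a defined one, and incubate plates unstacked in a humid box with water in the outer wells.
3. The mutant's biofilm may be fragile, making it sensitive to each day's washing force. Wash by gentle immersion three times, stain with 0.1% crystal violet for 15 minutes, rinse, dry and dissolve in 30% acetic acid.
4. Suppressors or phase variants may take over some overnight cultures. Return to the frozen stock, look for mixed colony types and avoid serial passage.

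To separate these in one experiment, grow three colonies of each strain and inoculate from both overnight and mid-log cultures. Harvest separate plates at 8, 16, 24 and 48 hours, with an extra 24-hour plate washed more firmly. Read OD600 before washing to catch growth differences, and dilute any stain above the reader's linear range, since saturation can make the parent look falsely steady.

A mutant that catches up has a delay, while differences between precultures or washes implicate those steps. A colony that remains different after restreaking suggests a genetic change, so sequence it or rebuild the deletion. If none of these explains it, compare medium batches side by side.

Once conditions are fixed, repeat on at least four days with a complemented strain, treating each day as one replicate. If the defect is a delay, report the time course.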